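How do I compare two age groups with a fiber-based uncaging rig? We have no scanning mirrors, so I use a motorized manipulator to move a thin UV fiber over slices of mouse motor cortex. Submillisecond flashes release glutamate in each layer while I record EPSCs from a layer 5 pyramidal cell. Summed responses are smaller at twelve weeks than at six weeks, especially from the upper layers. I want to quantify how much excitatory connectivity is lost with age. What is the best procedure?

The usual approach is to clamp at chloride reversal and compare summed EPSCs, but that counts only presynaptic cells that managed to fire. Your fiber also excites parvalbumin (PV) interneurons, whose earlier spikes appear to hold excitatory cells below threshold. Stronger inhibition in older mice could therefore masquerade as lost connections. GABA-B antagonists leave this fast inhibition intact, and GABA-A antagonists make slices epileptiform.

Instead, switch PV cells off briefly at both ages.

1. Give PV-Cre animals a Cre-dependent halorhodopsin (eNpHR3.0) virus, using the same interval of 2–4 weeks before recording. Verify comparable labeling under all fiber positions, as it spreads just 0.5–1 mm.
2. Perfuse room-temperature ACSF containing MNI-glutamate (100 µM), D-AP5 (50 µM), calcium (2 mM) and magnesium (2 mM). Patch with cesium gluconate at about −60 mV.
3. Keep fiber height and flash energy constant. Sample positions 100 µm apart in shuffled order, flashing once every 5 seconds.
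4. Flood the field with 593 nm light through the objective, from 7 ms before the flash to 60 ms after it. At each age, use cell-attached recordings to find an intensity that eliminates evoked spikes in labeled PV cells.
5. Collect a yellow-light map and a control map from each neuron.
6. Total the EPSC amplitudes with onsets from 3 to 25 ms, then remove the background, which is spontaneous rate × mean amplitude × 22 ms.
7. Compare ages using the yellow-light maps, and show silenced-to-control ratios by layer and age. Any spike counts used for normalization need matching illumination.

Confirm that early IPSCs (2–10 ms, recorded near −5 mV) decrease, and that the EPSC rate settles within roughly 10 ms. A lingering rise suggests polysynaptic activity.

If the age gap closes, inhibition probably explained it. If it persists, reduced connectivity becomes more plausible, although unlabeled interneurons remain active and both estimates are minimums. This bias has been characterized only narrowly, so your own ratios are the test for motor cortex.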